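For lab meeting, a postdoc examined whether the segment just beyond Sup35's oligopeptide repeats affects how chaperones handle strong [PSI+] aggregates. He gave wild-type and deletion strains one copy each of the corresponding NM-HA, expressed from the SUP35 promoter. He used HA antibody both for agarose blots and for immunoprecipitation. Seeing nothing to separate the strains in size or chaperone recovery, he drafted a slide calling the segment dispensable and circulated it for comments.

The slide should say only that no difference was detected in cells expressing NM-HA. Losing this region can slightly enlarge aggregates, and tagged NM can reproducibly erase that enlargement. His care over dosage, promoter and allele does not prevent this. Easier chaperone recruitment by the fragment is a possible but unproven explanation.

The essential experiment is a semi-denaturing agarose blot of both strains with no tracer at all, matched for protein level and probed for Sup35 itself. That comparison determines what he can say about the segment. Masking has been established for just one deletion, variant and background, so he should not assume the outcome.

Next, because immunoprecipitation needs a handle, he should place HA between the M and C domains of full-length wild-type and deletion proteins. He should then run all four strains together, accepting the new tracer only if the tagged pair shifts the same way, and about as far, as the untagged pair.

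With that settled, he can redo the binding measurements. He should heat one portion of lysate in SDS at 53°C and another at 100°C, then divide the first signal entering an SDS-polyacrylamide gel by the second to obtain the soluble fraction, s. Binding of Hsp104, Ssa1 or Sis1 equals co-captured chaperone / [captured Sup35 × (1 − s)]. He should plan enough replication to resolve a drop of only about a fifth.

Finally, a small or missing shift deserves a separate test in tracer-free cells. He should apply 3 mM guanidine hydrochloride for roughly 12 hours, remove it before curing occurs, and track the return of heritable seeds. With conversion unchanged, a slower return, bigger aggregates and extra soluble Sup35 point to defective fragmentation. Counting seeds only at steady state may overlook the defect, whereas a weakened Hsp104 allele can amplify it.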